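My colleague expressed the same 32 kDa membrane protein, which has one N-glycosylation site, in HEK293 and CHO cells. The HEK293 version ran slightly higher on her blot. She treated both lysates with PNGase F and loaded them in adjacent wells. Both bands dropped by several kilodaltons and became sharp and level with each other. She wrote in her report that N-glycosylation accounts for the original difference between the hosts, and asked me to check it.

Small offsets need attention when an Endo H product is compared with a PNGase F product. Endo H leaves one GlcNAc, which can visibly retard a membrane protein of this size, and running the pair together shows whether a gel resolves it. She used PNGase F on both samples, however, and both shifted fully. Neither product retains that sugar, and both have the same asparagine-to-aspartate change. The comparison is like for like and needs no extra calibration. The difference disappeared when the N-glycans came off, so her conclusion can stand as written.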